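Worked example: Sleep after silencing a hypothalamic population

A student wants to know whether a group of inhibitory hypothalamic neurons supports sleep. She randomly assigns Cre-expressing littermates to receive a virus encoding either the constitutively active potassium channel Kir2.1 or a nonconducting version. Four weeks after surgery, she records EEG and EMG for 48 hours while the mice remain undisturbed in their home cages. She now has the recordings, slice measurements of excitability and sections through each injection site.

Compare sleep directly between the two groups, treating each mouse as one observation.

Silencing experiments need more than a simple comparison when the drug that opens the channel also changes sleep. With GluCl, for example, intraperitoneal ivermectin at 10 mg/kg can raise wakefulness and lower NREM and REM sleep in mice lacking a functional channel. Limited evidence favors 5 mg/kg, with 2.5 mg/kg apparently too low, so such experiments require dose testing in channel-free controls. Kir2.1, however, conducts without an activating drug, and these mice received none. There is no dose to validate and no drug response to subtract. The standard analysis proceeds as follows.

1. Check the sections for expression in the intended region, applying inclusion criteria without seeing the sleep results.
2. Use the slice measurements to confirm that Kir2.1 cells are less excitable than cells carrying the nonconducting version.
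3. Score the recordings as wakefulness, NREM or REM sleep while blind to group, using the same epoch length and artifact rules throughout.
4. Total each mouse's minutes in each state for the light and dark phases, and average the corresponding phases across the two days.
5. For each state, fit a mixed model with group, phase and their interaction as fixed effects and mouse as a random effect. Account for litter if several litters contributed.
6. Report the Kir2.1 mean minus the control mean for each phase, with a 95% confidence interval, and adjust for multiple comparisons.
7. Examine bout number and duration to see whether any change reflects entering sleep or remaining asleep.

If the silenced mice sleep less, the student can conclude that activity in these neurons supports normal sleep under the recorded conditions. The littermates already account for surgery, viral expression and the recording environment.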